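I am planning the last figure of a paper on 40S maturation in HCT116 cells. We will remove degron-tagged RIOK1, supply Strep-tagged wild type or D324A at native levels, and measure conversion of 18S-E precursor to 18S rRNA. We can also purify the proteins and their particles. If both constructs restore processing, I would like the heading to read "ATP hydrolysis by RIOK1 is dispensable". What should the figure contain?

Above all, it needs to show whether D324A can split ATP once. My money says it can, because on matured subunits its active-site density fits ADP and a phospho-aspartate, though I couldn't tell you what it holds before rRNA cleavage. One turnover per particle might support your rescue, and steady-state or free-phosphate assays can miss it when the products stay bound.

1. Purify wild type, D324A and an ATP-binding-deficient control. Incubate each in excess over alpha-labelled ATP, with and without particles.
2. Denature aliquots over a time course, separate the nucleotides and plot ADP/(ADP + ATP). Measure free phosphate in parallel. If D324A rises above the control, treat it as capable of cleavage.
3. In that case, my opening move would be to change the nucleotide on stalled particles. Electroporate 500 nM RPS26 siRNA 48 hours before harvest to enrich uncleaved rRNA, then capture wild-type and mutant particles on beads.
4. Incubate them in 70 µL for 1 hour at 37°C with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Include ATP plus 2 µg RPS26, which gives better cleavage than either alone.
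5. Perform oligonucleotide-directed RNase H digestion, resolve the fragments on a 12% polyacrylamide gel with 7 M urea, and calculate mature/(mature + precursor).
6. Measure factor release separately, for example by blotting beads and supernatants, since cleavage does not tell you whether factors have left.

Expect both nucleotides to stimulate cleavage partly with either protein. That argues against a hydrolysis requirement, and I'd wager that ATP simply binding to RIOK1 provides the stimulation.

Keep your proposed heading if only wild type makes ADP above the control and D324A rescues at native levels with the endogenous enzyme gone. Otherwise, use "RIOK1 D324A supports 18S rRNA processing", and let the AMP-PNP panel carry any argument about hydrolysis.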